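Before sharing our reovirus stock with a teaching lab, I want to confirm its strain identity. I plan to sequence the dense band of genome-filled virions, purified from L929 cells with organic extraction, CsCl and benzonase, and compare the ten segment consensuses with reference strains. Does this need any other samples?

No, that sample will do. An identically processed uninfected fraction matters when you want to call host RNAs cargo, because this purification yields mouse reads even without capsids. You are interpreting only viral sequence, and host reads are negligible in libraries from genome-filled virions anyway.

Trim the reads, align them to the candidate references, check coverage across all ten segments, and call a consensus for each. Compare the segments individually so that a reassortant would be apparent, and inspect any mixed positions. If all ten match the expected strain, label the stock as confirmed.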